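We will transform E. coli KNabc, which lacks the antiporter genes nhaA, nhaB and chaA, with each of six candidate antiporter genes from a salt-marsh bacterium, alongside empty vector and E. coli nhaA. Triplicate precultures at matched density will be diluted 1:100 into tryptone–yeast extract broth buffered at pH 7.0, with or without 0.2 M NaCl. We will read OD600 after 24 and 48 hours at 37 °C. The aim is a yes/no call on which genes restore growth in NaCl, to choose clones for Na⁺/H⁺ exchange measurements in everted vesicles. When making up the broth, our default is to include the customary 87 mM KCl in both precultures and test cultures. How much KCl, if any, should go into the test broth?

I need a broth in which every transformant grows without added NaCl, while growth with NaCl depends on a working sodium exporter. The KCl is there by custom, so I should check whether it undermines either requirement.

Could potassium itself be the stress? ChaA can export K⁺ as well as Na⁺, so its loss might matter at high potassium, particularly at alkaline pH. But 87 mM is well below the few hundred millimolar normally in the cytoplasm, and this broth is buffered at pH 7.0. The cultures without NaCl contain the same KCl, so they would also expose any potassium intolerance or toxic insert.

Could the combined salts select for osmotic tolerance instead? The NaCl contributes about 0.37 osmol/L and the KCl about 0.16. Together they resemble 0.29 M NaCl, an osmotic load that E. coli handles readily in rich broth. I therefore expect any failure of the empty vector to reflect sodium toxicity.

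Could potassium relieve that toxicity enough to blur the call? It can ease sodium stress, but it supplies no route for sodium export, and 0.2 M is a severe challenge without NhaA and NhaB. The empty vector and nhaA will show the separation in this exact medium at both readings. A candidate might help indirectly, through potassium uptake for instance, but the vesicle measurements will test for exchange itself.

Would omitting KCl gain anything? Yeast extract already supplies potassium, so omission would not remove potassium-dependent effects. It would only add another change between preculture and test. None of these concerns gives me a reason to alter the recipe.

I would keep 87 mM KCl in the test broth, both with and without 0.2 M NaCl, and run the screen as planned.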